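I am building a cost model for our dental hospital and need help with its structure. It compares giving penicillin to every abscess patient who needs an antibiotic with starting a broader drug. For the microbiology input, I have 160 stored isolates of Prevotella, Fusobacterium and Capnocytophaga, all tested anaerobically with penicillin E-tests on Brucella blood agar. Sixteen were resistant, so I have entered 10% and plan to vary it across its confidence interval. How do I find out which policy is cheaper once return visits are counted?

Check the 10% first, because the preferred policy may turn on it. In these organisms, gradient strips tend to read penicillin minimum inhibitory concentrations (MICs) too low and may miss something like half of the resistance. That would flatter the penicillin policy. Varying the input across its confidence interval covers only sampling error.

1. Retest the 144 apparently susceptible isolates by agar dilution, or a random sample if you cannot manage them all. Include the 16 resistant ones, but remember that checking those alone cannot uncover a miss.
2. Prepare doubling penicillin dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units per isolate, alongside reference strains. Read after 48 hours anaerobically, extending only if drug-free controls grow poorly.
3. Apply one breakpoint to both methods. At least 90% of MICs should agree within one doubling dilution, and at least 90% of categories should match. Note whether disagreements merely straddle the breakpoint.
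4. Divide the false-susceptible results by the number resistant on agar dilution, aiming for at most 3%. Dividing by all 160 would disguise poor detection.
5. Enter the agar dilution rate in your model. If you sampled, use p + (1 − p)q, where p is the fraction of all 160 that were strip-resistant and confirmed, and q is the fraction of retested strip-susceptible isolates that proved resistant.
6. For each policy, add the drug cost to the probability of a return visit multiplied by its cost. State how you link isolate resistance to return visits, find the resistance rate at which the policies cost the same, and compare your confirmed estimate with it.

Do not simply double the 10%. Evidence for the size of the bias is thin, and it may differ by genus. Until retesting is finished, treat any saving from penicillin as provisional.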